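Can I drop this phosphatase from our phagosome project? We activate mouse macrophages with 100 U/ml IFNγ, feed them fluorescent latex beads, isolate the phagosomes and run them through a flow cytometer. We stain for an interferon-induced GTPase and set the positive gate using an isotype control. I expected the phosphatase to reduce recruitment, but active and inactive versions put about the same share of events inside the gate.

Keep it for now. Strong activation may supply enough GTPase to swamp the phosphatase, and a phagosome can lose most of its signal without leaving your gate.

Dilute IFNγ in roughly threefold steps down to 0.1 U/ml, include untreated cells, and find where control recruitment first becomes reliably measurable. Compare constructs there, further up the slope and at 100 U/ml. Gate on single beads regardless of GTPase staining, subtract background, and calculate 1 − (mean active fluorescence / mean inactive fluorescence). Drop the candidate if brightness matches across that range.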